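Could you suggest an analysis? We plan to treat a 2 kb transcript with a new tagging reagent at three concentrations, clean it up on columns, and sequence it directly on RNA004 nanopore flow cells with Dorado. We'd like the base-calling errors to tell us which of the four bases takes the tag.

You would be locating a change from the mistakes of a reader that senses several units together. Such a reader may stumble wherever it was already least sure, even when the altered unit is next door.

With R9.4.1 pores and Guppy, the shakiest base is U, and mismatches pooled by base can rise most there even when the tag is on C, probably because nearby U calls get tipped over. For your pore and caller this is only a suspicion, but totals could credit your reagent with the wrong specificity.

Work position by position. Sequence several independent untreated preparations, subtract their mismatch rate at each site, and rank the differences. Look for a base enriched in the top 5% relative to both the bottom 5% and the whole transcript. Before trusting it, run standards with a known modified base through your setup and check that the ranking returns that base.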